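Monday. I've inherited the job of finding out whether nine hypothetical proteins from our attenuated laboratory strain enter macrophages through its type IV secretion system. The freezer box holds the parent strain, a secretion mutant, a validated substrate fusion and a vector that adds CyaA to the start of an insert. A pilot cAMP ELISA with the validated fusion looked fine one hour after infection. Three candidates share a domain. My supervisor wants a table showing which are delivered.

Most people would put all nine into the vector on hand, reasoning that the C-terminal signal should stay exposed. But what could I write beside a negative? Only "inconclusive", even with a beautiful blot. Some substrates get across efficiently only with CyaA at their C-terminus, and repeating infections would never reveal them.

Could one protein settle the design for the related trio? No, because relatives can favour opposite ends. I therefore need eighteen fusions, plus CyaA alone and the validated control. I'll make a matching C-terminal vector with the same promoter and omit the inserts' stop codons there. Signal mapping can wait.

After checking expression, I'll run everything in parent and mutant, deriving my cutoff from uninfected and reporter-only wells. The table gets a column per orientation, with no average. A reproducible signal in either column that falls in the mutant counts. Two expressed negatives with working controls become "translocation not detected at one hour, either orientation".

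The evidence is too slim to predict how many this will rescue. My two columns will tell me.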